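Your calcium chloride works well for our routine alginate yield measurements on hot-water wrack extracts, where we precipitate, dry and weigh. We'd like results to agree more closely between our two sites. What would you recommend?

I'd standardise washing and drying first, since retained salt and water both weigh as alginate. Try three water washes of fixed volume and duration, then dry at 60 °C to constant weight and cool in a desiccator.

Match the precipitation too, for example 1% final anhydrous calcium chloride (1.32% dihydrate), overnight at 4 °C, with the same addition rate and centrifugal force. Report yields against moisture-corrected seaweed weight.

To locate any remaining difference, have both sites run triplicates of one milled wrack batch, one split extract and one sodium alginate solution. If only the powder disagrees, align particle size, extraction time and temperature, and use deionised water, since hard water suppresses extraction. If the solutions disagree too, swap dried pellets, then redry and reweigh them to separate drying from precipitation and washing.

Calcium also precipitates other material, so even matching weights may overstate alginate. Have representative pellets from each site analysed for mannuronic and guluronic acids, and until then report "CaCl₂-precipitated solids, alginate content undetermined".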